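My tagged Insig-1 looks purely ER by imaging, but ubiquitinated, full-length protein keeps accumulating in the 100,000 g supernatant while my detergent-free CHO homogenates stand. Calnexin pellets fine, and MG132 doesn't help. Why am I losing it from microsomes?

Most likely p97 is still extracting Insig-1 from the ER after you break the cells. Insig-1 is ubiquitinated by gp78 and dislocated intact, and a detergent-free homogenate retains the machinery and some ATP. MG132 acts after extraction, so it preserves the soluble protein without keeping it in the membrane.

For the next prep, homogenize ice-cold with 5 to 10 µM CB-5083 or NMS-873 already in the buffer, plus 1 to 2 mM EDTA and no added ATP or magnesium. If you only need blots, add 10 mM fresh NEM and omit DTT, since NEM blocks p97, ubiquitination and deubiquitinases. Clear nuclei at 1,000 g for five minutes and go straight to 100,000 g for 30 to 60 minutes.

To test this, split one homogenate made without those additions. Spin one aliquot immediately and let three stand as usual with vehicle, p97 inhibitor or apyrase (about 10 U/mL, with the calcium it needs). Load equal cell equivalents of pellet and supernatant. If both treatments hold the soluble signal at its starting level, you have ATP-dependent extraction by p97. Anything soluble at time zero may have been extracted in the cells, where a faint diffuse pool is easy to miss by imaging.

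If neither helps, consider small vesicles or lipid droplet-associated material that carries little calnexin. Remove any floating fat layer, dilute the supernatant in sucrose-free buffer and respin at 200,000 g. Flotation through a density gradient is the firmer test, because lipid-associated Insig-1 rises while extracted protein stays behind.

If your experiment allows, pretreating cells with 1 µg/mL 25-hydroxycholesterol promotes Scap binding and reduces Insig-1 ubiquitination. Lower expression helps too, since excess Insig-1 outnumbers Scap. I'd also drop any MG132 pretreatment, which builds up the ubiquitinated pool before you start.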